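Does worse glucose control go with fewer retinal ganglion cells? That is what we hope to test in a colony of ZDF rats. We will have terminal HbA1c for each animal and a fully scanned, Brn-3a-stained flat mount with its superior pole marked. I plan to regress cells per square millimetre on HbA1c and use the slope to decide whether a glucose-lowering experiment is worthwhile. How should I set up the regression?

**Accepted answer:** Get the response variable right first. A rat mount's mean density depends on how much of its thinly populated outer retina is present. Dropping the outermost 30% of the area adds nearly a fifth. Diabetic ZDF mounts tend to run smaller than lean ones, for reasons still unresolved, so if coverage also tracks HbA1c, it could create a slope or flatten one.

Plot area against HbA1c and look at the edges. Where small mounts have an unbroken ora serrata, use total counts. Where coverage is unequal, put all the optic discs at one origin, rotate superior to the top and close the relief cuts. Intersect the tissue masks, then calculate for each rat:

density = cells inside the intersection ÷ area of the intersection

Regress that on HbA1c. The slope describes only the retained region, so it won't speak for the far periphery. Show the whole-mount regression in the adjacent panel, and use the slope from the intersection, with its confidence interval, in deciding on the follow-up.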